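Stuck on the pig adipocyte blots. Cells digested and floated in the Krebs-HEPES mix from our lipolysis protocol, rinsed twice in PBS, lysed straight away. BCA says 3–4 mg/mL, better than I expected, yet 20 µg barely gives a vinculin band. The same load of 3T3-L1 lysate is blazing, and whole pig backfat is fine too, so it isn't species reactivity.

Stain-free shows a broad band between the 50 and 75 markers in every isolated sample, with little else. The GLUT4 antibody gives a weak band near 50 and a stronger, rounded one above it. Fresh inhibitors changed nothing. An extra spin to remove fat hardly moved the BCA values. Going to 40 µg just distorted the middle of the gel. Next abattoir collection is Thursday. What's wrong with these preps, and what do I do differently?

Your lysates are almost certainly mostly BSA. Lipolysis buffers usually contain 2 to 4% (20 to 40 mg/mL), so even slight carryover dominates the BCA and leaves you loading little cell protein. Albumin at 66 kDa also explains the broad band, the distortion and probably the upper GLUT4 band.

Before Thursday, check the recipe and run 0.5 µL of buffer beside a lysate. Matching bands support carryover, and probing both tests whether the upper band is nonspecific.

For the new preps:

1. Leave BSA out of every buffer, including the digestion, since even extra washes can leave enough to skew loading and give that false band. Yield needn't suffer with immediate lysis, but that's less certain, so digest a small portion with BSA and compare cell volume and free oil.
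2. Wash three times in ten volumes of warm, BSA-free Krebs-HEPES. Let the cells float and withdraw all the liquid beneath them each time.
3. Move them to a fresh tube for the last wash, using a wide-bore tip.
4. Lyse in roughly an equal volume of RIPA with inhibitors, spin cold and collect beneath the fat.
5. Load 10 to 20 µg, warmed in sample buffer at 37°C for 20 minutes, since boiling aggregates GLUT4.

Expect lower BCA values but stronger vinculin. If your cells do need BSA, add washes, or spin them briefly through dinonyl phthalate if washing breaks them. Then check for leftover albumin and normalize to a validated cellular protein such as actin.

Albumin depletion might rescue the old lysates for a qualitative look, provided the resin binds BSA in your lysis buffer, but use fresh preps for quantification.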